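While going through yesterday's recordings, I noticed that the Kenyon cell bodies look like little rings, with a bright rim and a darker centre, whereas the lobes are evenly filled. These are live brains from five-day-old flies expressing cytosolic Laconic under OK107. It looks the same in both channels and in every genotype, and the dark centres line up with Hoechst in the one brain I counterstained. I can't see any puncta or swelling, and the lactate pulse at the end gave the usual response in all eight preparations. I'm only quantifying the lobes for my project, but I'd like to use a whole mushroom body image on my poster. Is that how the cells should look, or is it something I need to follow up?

That is how they should look. Kenyon cell bodies are only a few microns across, and the nucleus takes up most of that space. Laconic is a large fusion protein that stays mostly outside the nucleus, so you see a thin rim of bright cytoplasm around a dark centre, just as your Hoechst confirms. The lobes are bundles of axons with no nuclei, so they fill evenly. With healthy morphology and normal lactate responses in all eight brains, there is nothing to follow up.

For the poster, a maximum projection will show the whole mushroom body well, although overlapping cells can blur the rings. A single optical section makes a good inset, with a legend such as "Cytosolic Laconic is largely excluded from Kenyon cell nuclei."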